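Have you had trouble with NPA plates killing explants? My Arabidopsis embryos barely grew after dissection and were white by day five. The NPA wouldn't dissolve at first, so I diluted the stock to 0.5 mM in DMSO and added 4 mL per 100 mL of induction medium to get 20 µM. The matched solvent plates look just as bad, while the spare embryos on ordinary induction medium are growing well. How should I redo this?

The DMSO is almost certainly killing your explants. Adding 4 mL per 100 mL gives about 4%, forty times the usual 0.1%, which explains why the solvent plates look equally bad. Redo it with a stronger stock and freshly dissected embryos, as the white ones are unlikely to recover.

- Make 20 mM NPA by dissolving 5.8 mg in 1 mL of fresh, anhydrous DMSO. Vortex, then warm to 37 °C or sonicate briefly until clear.
- Add 100 µL per 100 mL of autoclaved medium cooled to 50 to 55 °C, swirling immediately to prevent precipitation. This gives 20 µM NPA and 0.1% DMSO.
- Pour 0.1% DMSO and plain controls from the same batch, and spread each dissection session across all treatments.
- Freeze the remaining stock in small aliquots at −20 °C, and check for crystals after thawing.

NPA should dissolve at this concentration. If it won't, suspect damp DMSO first, then the powder. A 10 mM stock at 200 µL per 100 mL is a reasonable fallback, with a 0.2% solvent control.

By day five, the solvent and plain controls should look alike. Include 1, 5 and 10 µM NPA if you have enough embryos, since 20 µM may suppress embryogenesis even in healthy tissue.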